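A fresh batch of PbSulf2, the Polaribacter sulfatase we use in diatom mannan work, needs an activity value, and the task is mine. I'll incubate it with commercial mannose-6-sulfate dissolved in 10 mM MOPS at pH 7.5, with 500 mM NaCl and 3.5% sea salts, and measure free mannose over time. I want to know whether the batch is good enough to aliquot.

The substrate here is a purchased compound in defined buffer, at a concentration I choose. That settles how much preparation I need. The concern with Polaribacter mannan enzymes, which rests on little more than anecdote, is that they can be inactive in unpurified Conticribra weissflogii medium. For such samples I'd enrich by anion exchange and check a spike before believing a blank. My tubes contain no exudate and no unknown amount of substrate, so neither step has a purpose here.

I'll run an ordinary activity assay with several enzyme dilutions, a substrate-only blank and a heat-inactivated control. Mannose standards will go in the same buffer. Free mannose is the right readout, because substrate and product are both reducing sugars and PAHBAH wouldn't cleanly distinguish them.

I'll take the early linear slope, subtract the blank, and divide by the amount of protein. If the standards respond but no mannose forms, I'll conclude that the batch is inactive under these conditions. If the rate scales with enzyme and is sufficient for our digests, I'll aliquot it.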